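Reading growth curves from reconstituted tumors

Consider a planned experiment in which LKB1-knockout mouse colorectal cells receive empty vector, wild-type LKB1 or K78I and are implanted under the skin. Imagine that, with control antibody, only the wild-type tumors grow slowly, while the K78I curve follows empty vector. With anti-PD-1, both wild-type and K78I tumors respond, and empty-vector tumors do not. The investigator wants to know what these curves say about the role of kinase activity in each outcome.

These curves show that K78I restores drug sensitivity without restoring growth suppression. They do not show that drug sensitivity is kinase-independent. Although the overlapping growth curves make K78I look dead, it is reported to retain about 10% of normal activity. The drug response may require less activity than growth control, though this remains unproven.

The deciding comparison needs D194A, an inactive allele that leaves transcription closer to the knockout state, where K78I leaves it closer to wild type. Repeat the experiment with all four lines at matched LKB1 levels. Beforehand, blot LKB1 and phospho-SIK against wild-type lysate diluted into knockout lysate, and correct any poor expression or raised phospho-SIK in the D194A line.

Analyze growth and treatment response separately. Where wild type rescues, rescue by both mutants supports kinase independence. For mutants that localize and bind partners normally, rescue by K78I alone suggests that residual activity suffices, and failure of both suggests that more is required.

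With only the original three lines, report that a partly active LKB1 allele restores the anti-PD-1 response but not growth suppression.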